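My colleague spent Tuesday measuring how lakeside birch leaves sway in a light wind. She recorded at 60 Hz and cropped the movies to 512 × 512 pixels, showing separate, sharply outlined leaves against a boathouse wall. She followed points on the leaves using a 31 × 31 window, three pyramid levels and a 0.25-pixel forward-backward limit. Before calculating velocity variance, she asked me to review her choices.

Her settings are appropriate. I would have changed them for rippling water without distinct objects, where a tracker can confuse similar, deforming crests and make false jumps. That situation needs a window of about 129 pixels, a single level and a forward-backward limit near 8 pixels. Her points, however, sit on well-defined leaves that stay recognisable between frames. Enlarging the window would only blend the movements of neighbouring leaves. She should keep her tracks, difference successive positions, subtract the mean velocity across all trajectories, and calculate the variance as planned.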